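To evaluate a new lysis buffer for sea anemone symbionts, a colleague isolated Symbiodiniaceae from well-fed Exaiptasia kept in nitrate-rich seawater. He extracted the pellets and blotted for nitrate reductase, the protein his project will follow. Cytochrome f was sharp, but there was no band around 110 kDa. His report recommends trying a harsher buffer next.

The recommendation is premature, because the starting material may have held almost no detectable target. Symbiodiniaceae with a steady, generous nitrogen supply can give blank lanes after perfectly good extraction. Such lanes do not rule out nitrate assimilation either.

He should judge the buffer on cells prompted to accumulate the enzyme. That means transferring three growing Breviolum cultures to nitrogen-free medium for four days, saving baseline samples, and restoring nitrate at 500 μM without ammonium. The flasks need light, around 150 μmol photons per square metre per second. Cells collected three and six hours later should go straight into the buffer and be run beside purified plant nitrate reductase.

An induced band would show that the buffer recovers the protein. If only the standard appears, extraction becomes a reasonable suspect, along with induction and antibody recognition.

For the animals, he could pilot the coral schedule: two unfed weeks, 24 hours in nitrogen-depleted seawater, then 50 μM nitrate under light, sampling at zero, three and six hours. It may need adjusting for anemones.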